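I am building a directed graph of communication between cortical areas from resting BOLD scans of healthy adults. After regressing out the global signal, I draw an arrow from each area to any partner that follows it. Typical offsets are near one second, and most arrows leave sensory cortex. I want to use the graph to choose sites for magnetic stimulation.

Your arrows start where hemodynamic responses tend to be fastest. Model each area as y(t) ≈ global(t−d) + network(t−d), where d most likely reflects local response timing more than blood travel. Even synchronous activity then generates arrows, and removing the global term leaves the network term delayed. Before choosing targets, estimate d from each area's peak cross-correlation lag against the gray matter mean, before regression, and subtract pairwise differences from your offsets. This correction is approximate and published findings conflict, so check whether synchronous visual stimulation reproduces your lag map in visual cortex.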